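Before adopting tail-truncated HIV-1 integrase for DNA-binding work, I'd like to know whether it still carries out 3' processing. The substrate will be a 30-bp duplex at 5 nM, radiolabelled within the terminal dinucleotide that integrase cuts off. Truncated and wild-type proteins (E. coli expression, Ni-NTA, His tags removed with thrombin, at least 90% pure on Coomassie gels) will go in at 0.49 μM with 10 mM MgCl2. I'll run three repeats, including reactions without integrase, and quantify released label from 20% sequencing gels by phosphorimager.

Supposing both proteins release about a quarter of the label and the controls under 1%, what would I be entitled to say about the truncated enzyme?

If I ended up wrongly calling this protein active, I would suspect an E. coli nuclease carried through the nickel column, since reactions without integrase would lack that contaminant too. Coomassie purity doesn't exclude it: a 0.1% impurity would be roughly 0.5 nM, ample to attack 5 nM DNA in magnesium.

However, I then have to ask what it would make. A typical 3' exonuclease removes single nucleotides, so the label would emerge as a mononucleotide, whereas integrase releases a dinucleotide. A 20% sequencing gel separates these, and nonspecific endonucleases would generally give a spread of fragments. To fool me, a contaminant would have to produce mainly the same small product as integrase, in similar amounts in both preparations. That seems unlikely, so I would simply quantify the dinucleotide band, identified against a marker, and exclude any mononucleotide.

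With a quarter of the label in that band and under 1% in the controls, I'd say that the truncated enzyme retains magnesium-dependent 3' processing, with a yield comparable to wild type under these conditions. Because enzyme is in roughly hundredfold excess and this is an endpoint, I wouldn't claim identical rates or DNA affinity, but the result supports adopting it for the binding work.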